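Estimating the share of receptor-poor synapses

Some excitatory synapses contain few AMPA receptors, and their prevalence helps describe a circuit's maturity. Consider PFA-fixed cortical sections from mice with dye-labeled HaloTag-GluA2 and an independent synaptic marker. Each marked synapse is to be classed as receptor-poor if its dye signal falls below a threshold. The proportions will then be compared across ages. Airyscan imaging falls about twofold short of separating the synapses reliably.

Any loss of dye pushes borderline synapses below the threshold and makes the circuit appear less mature. Conventional expansion invites this error, because digestion or SDS denaturation can let the tagged protein leave the gel. The sections should instead be expanded intact.

Treat them with 0.033 mg/ml acryloyl-X in PBS for one hour. Agitate them on ice for half an hour in PBS supplemented with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. Follow one hour of gelation at 37°C with trimming and three one-hour soaks in pure water. Water yields just the doubling required, whereas saline leaves more synapses merged.

Reports on unsoftened tissue in water vary by laboratory, so first examine one section of each age for fractures, expansion factor and conservation of total background-subtracted fluorescence.

Segment on the independent marker, integrate the receptor signal above local background, and divide the number of subthreshold synapses by the total. Do not reuse a voxel threshold from unexpanded tissue, since swelling alone dilutes dye about eightfold.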